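Unchanged plasmid transformation after deletion of a bacterial restriction locus invites the verdict that the locus was no barrier. Yet the deletion can release a silenced nuclease that destroys methylated DNA, so a new obstacle hides the removal of the old.

Similarly, bacteria selected for exporting a resistance enzyme through the flagellum may actually export it through an altered general secretion channel. Counting more colonies will not reveal which. Both assays pool different causes under one score.

**Worked case**

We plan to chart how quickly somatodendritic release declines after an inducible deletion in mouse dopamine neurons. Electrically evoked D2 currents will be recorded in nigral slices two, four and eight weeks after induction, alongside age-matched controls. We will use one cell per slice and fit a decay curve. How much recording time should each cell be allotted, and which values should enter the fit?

The timetable depends on whether this score also pools routes, since an unaffected one sets a floor that replication cannot remove. Norepinephrine axons are the counterpart of the nuclease and the secretion channel: they escape the deletion, respond to the electrode and activate D2 receptors. The curve would level off too high, exaggerating any deletion-resistant release. They are also active in controls, where their share is small, but it can reach about half as mutant release fades. No fixed percentage correction will serve.

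Allow roughly half an hour per cell, in both genotypes at every time point. Wait five minutes after break-in, then collect three stable peaks a minute apart. Suppress the axons with 1 µM UK14,304, an α2 agonist, and confirm reversal with 1 µM idazoxan, giving each about eight minutes and three peaks. Fit the mutant-to-control ratios of UK14,304-resistant amplitude, averaging within mice first and bootstrapping mice for intervals.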